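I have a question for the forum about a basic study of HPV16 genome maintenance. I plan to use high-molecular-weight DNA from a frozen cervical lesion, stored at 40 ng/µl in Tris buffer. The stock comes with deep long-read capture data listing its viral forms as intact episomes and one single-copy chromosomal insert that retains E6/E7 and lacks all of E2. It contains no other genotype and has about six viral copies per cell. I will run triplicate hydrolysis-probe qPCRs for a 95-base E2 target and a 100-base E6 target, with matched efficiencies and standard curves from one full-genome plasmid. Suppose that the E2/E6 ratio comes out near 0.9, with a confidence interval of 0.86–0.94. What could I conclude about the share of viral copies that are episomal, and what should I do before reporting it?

We can start with what each assay counts. E6 is present in both the episomes and the insert, while E2 is present only in the episomes, so E2/E6 should estimate the episomal share directly, provided nothing else contributes or distorts the signal.

Our main worry would ordinarily be integrated tandem arrays that retain E2 and pass as episomes. Here the deep long-read data show only one single-copy insert lacking all of E2, which disposes of that. They also rule out deleted episomes and another genotype. Could we be losing one target to degradation or unequal amplification? With high-molecular-weight DNA, amplicons of 95 and 100 bases and matched efficiencies, that is unlikely. The shared plasmid carries both targets equally, so an error in its concentration cancels in the ratio.

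We might also wonder whether abundant episomes swamp the insert's contribution, but at about six copies per cell it should be visible. If every cell carried it, we would expect (6 − 1)/6, or about 0.83. A ratio of 0.9 instead implies 6 × (1 − 0.9) = 0.6 inserts per cell on average. That is quite plausible for a lesion containing stroma and other cells without the insert, so there is no conflict to explain. Your interval also excludes 1, in agreement with the sequencing.

So we can take the usual reading and conclude that about 90% of viral copies in this DNA are episomal, with a confidence interval of 86–94%, and that the remainder are integrated. I am confident in that interpretation because the viral forms have been established independently. We need no further experiment before reporting it as a share of viral copies in this stock, citing the long-read data and noting that the interval reflects technical precision.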